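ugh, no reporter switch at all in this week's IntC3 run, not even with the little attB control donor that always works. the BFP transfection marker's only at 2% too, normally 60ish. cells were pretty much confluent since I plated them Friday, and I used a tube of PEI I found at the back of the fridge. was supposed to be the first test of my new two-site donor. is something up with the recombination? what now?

This looks like a failed transfection, and gives you no reason to doubt the recombination. With BFP at 2% instead of 60%, you'd expect next to no switching even from the attB control, so your new donor hasn't really been tested yet.

Confluent cells take up PEI complexes poorly, and the mystery tube could be old or a different concentration, so I'd fix both. Split the cells, let them get growing again, then plate 18 to 24 hours ahead to reach 60 to 80% confluence. Use a known good PEI aliquot at your usual ratio, or about 3 µg per µg of DNA, complexed for 15 minutes in serum-free medium.

Run the new donor alongside the attB control and a no-integrase well. Check BFP at 24 hours so you can restart early if needed, then read the switch at 48 to 72 hours.

If BFP is still low, try a lipid reagent and check the DNA preps, then thaw fresh cells. If BFP recovers but the control doesn't switch, check the IntC3 plasmid. Only if the control works and the new donor doesn't would I start questioning the two-site design.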